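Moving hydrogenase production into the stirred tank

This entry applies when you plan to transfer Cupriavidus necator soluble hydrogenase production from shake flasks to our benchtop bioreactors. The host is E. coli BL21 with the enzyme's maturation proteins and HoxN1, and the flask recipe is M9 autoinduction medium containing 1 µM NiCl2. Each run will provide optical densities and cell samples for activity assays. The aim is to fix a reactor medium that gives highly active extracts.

Determine the nickel dose in the reactor itself, because the best value differs between labs and systems for reasons nobody has established.

1. Treat the flask dose as provisional. Although 1 µM suffices for this enzyme in ordinary M9 autoinduction, you cannot count on that in a bioreactor.

2. Do not simply add an excess. In the flask system with HoxN1, 25–100 µM substantially reduces activity. The regulatory hydrogenase benefits from up to 100 µM under IPTG induction, but that does not predict your result either.

3. Run triplicate cultures at 0, 1, 25, 100 and 500 µM NiCl2, with the medium and induction intended for production. This step matters most. Keep the 1 µM runs, since jumping from 0 to 25 could skip the peak.

4. Begin with the flask conditions of 22–25°C and harvest at 36–40 hours after inoculation. Sample at several times, because the reactor's best harvest point may differ.

5. Record each final optical density, so that any cost to growth enters the decision.

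6. Break the cells under argon with 50 mM succinate. Together these stabilize the enzyme.

7. Measure H2-dependent NAD+ reduction anaerobically, adding 5 µM NADH to eliminate the activation lag. Express rates per milligram of protein so that runs are comparable.

8. If all doses give weak activity, examine induction, iron supply, harvest and lysis, since a fault there could limit every run.

9. Choose the dose from the curve. Retain 1 µM if activity is highest or has reached a plateau there. If it continues upward, write into the reactor recipe the lowest concentration that delivers full activity with acceptable growth.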